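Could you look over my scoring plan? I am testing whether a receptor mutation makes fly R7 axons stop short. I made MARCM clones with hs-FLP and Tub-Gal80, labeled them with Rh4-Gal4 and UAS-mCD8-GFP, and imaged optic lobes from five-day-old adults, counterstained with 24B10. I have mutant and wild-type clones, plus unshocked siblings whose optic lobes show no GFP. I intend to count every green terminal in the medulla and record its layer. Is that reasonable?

Yes, go ahead. The case in which I would first remove a nonclonal bundle is larval MARCM with GMR-Gal4, where Bolwig's nerve carries GFP despite Tub-Gal80 and can pass for a deep retinal axon. Your driver is Rh4-Gal4, which labels a subset of adult R7 cells and is not expressed in those larval photoreceptors. Your dark unshocked lobes agree with that, so you have nothing to subtract.

Code the files so that you score without knowing the genotype. Use the 24B10 pattern to locate M3, where R8 normally ends, and M6, where R7 normally ends. Follow each green axon through adjacent optical sections to its tip, so that one leaving the plane is not recorded as short. Omit any that run out of the imaged volume.

For each fly, divide the number of terminals that stop before M6 by the total scored. Then compare mutant and wild-type clones, treating the fly as the replicate. A higher fraction in the mutants would support a requirement for the receptor in reaching or staying in M6.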